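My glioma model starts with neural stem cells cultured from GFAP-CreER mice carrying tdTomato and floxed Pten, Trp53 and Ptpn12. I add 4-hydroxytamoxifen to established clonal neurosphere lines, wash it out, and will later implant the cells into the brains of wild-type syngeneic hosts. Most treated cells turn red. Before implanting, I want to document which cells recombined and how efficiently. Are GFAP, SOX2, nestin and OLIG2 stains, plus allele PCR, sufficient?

Yes, that panel and PCR suit this experiment.

A panel based on expected expression falls short when tamoxifen is given to a whole mouse carrying the driver and floxed alleles. GFAP-CreER can then recombine in a few skin endothelial cells. In at least one line, that is enough for almost fully penetrant angiosarcoma with your three genes, although Pten/Trp53 deletion gives no vascular lesions. Such designs call for CD31 staining and a careful search of vessels.

Your induction happens in cloned neural cultures, and your hosts are wild type. Their endothelium has neither Cre nor floxed alleles, so there is no reason to survey their skin vessels. Proceed as planned.

1. Split each line into treated and vehicle cultures, using the dose and timing intended for implantation. The vehicle culture will reveal leaky recombination.
2. Allow several days after washout for reporter to accumulate, then dissociate the spheres and plate cells on coated coverslips.
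3. Stain for GFAP, SOX2, nestin and OLIG2 in compatible combinations, with a nuclear counterstain and controls lacking primary antibody.
4. Choose fields using the nuclear channel. Report the fraction of cells that are red and the fraction of red cells expressing each marker, keeping lines and independent inductions separate.
5. Test all three genes by PCR for both recombined and unrecombined alleles, because reporter activation does not guarantee deletion at every locus. Confirm protein loss where you have reliable antibodies.
6. If deletion is incomplete, repeat the treatment or subclone, and genotype again. Recheck the passage you implant, since the mixture can shift during growth.
7. Monitor the hosts under your usual intracranial tumor protocol. At harvest, use histology, tdTomato and the same neural markers to confirm that tumors are graft-derived gliomas.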